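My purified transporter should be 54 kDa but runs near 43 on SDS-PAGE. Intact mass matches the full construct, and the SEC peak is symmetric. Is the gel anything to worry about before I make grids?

No, go ahead and make grids. Helical membrane proteins commonly run at around 70 to 85% of their true mass, because they bind SDS differently from soluble markers and often stay partly folded. Yours is at 80%, and the intact mass rules out truncation.

Use the center of the SEC peak, spin it just before freezing, and start near 5 mg/mL if it's in detergent, or 1 to 2 mg/mL in nanodiscs. At 54 kDa, alignment is the likelier challenge, so look for the thinnest ice that still holds particles. If it's a monomer and the 2D classes stay featureless, a Fab or another rigid binder is the usual next step.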